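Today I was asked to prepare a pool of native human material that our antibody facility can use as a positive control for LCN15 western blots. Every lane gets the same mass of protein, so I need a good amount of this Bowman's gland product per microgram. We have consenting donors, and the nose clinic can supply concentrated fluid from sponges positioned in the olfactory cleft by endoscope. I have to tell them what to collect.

Concentrated fluid tempts me, but even perfectly positioned sponges would probably fill my lanes with respiratory protein. A head-down lavage, though dilute, should carry roughly ten times more LCN15 per microgram, presumably because saline reaches the deep olfactory patches.

I will request 1 mL of 37°C saline in one nostril, held for one minute while the donor kneels with forehead to floor, then caught on standing and snap-frozen. The evidence is sparse, so before pooling I will compare each sample's LCN15-to-protein ratio with that from a ten-minute nostril sponge and keep the strongly enriched ones.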